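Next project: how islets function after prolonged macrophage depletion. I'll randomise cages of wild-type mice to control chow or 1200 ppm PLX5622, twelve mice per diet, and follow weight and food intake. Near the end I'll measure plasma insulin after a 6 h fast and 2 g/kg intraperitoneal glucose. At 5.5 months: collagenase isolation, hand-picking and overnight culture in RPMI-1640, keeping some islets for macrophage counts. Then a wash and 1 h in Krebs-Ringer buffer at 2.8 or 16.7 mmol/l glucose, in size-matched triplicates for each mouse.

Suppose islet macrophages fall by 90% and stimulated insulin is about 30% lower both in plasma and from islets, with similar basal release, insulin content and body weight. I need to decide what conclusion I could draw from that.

I first ask whether these islets suit the assay. Collagenase isolation and static incubation were developed on healthy rodent islets, and rely on intact, comparable islets surviving digestion and culture. These mice are neither obese nor described as diabetic, so I expect that to hold. Damage sufficient to cut secretion by 30% would probably disturb basal release or insulin content, and couldn't explain the matching plasma result.

Could residual drug be acting acutely? Overnight culture and washing should greatly reduce it, while also removing immediate neural, circulatory and hepatic influences. That points me towards a lasting change in the islets.

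Attribution is my remaining concern. PLX5622 is fairly selective, but it depletes macrophages throughout the body, and 5.5 months allows indirect effects to leave a mark. A 90% local loss makes islet macrophages a good candidate without isolating their contribution.

I would conclude that prolonged PLX5622 treatment impairs glucose-stimulated insulin secretion by about 30%, through a defect that persists in isolated islets and isn't explained by insulin stores or body weight. That is consistent with macrophages supporting beta-cell function. To claim that their local loss causes it, I would try rescuing secretion by adding macrophages back.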